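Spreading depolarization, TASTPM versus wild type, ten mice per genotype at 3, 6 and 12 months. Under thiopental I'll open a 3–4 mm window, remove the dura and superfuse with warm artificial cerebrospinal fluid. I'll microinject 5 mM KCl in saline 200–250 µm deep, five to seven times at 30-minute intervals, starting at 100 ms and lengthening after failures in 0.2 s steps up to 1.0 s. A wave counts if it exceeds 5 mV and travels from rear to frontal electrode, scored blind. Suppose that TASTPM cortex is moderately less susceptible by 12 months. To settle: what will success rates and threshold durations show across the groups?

Triggering spreading depolarization requires raising extracellular potassium from about 3 mM to roughly 10–15 mM or more throughout a small volume of cortex. The one-second cap could matter if the stimulus were near threshold, because resistant tissue might then respond to a longer pulse.

Here, however, the pipette contains only 5 mM KCl. Injection can bring the surrounding fluid towards that concentration but cannot exceed it, and diffusion and glial uptake pull it lower. No duration would deliver enough potassium, so lifting the cap would not help. Microinjection normally uses solutions roughly a hundred times stronger or more. Pressure or pipette injury could occasionally start a wave, but that would reflect mechanical damage rather than a potassium threshold.

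Success rates will therefore be at or near zero in both genotypes at all three ages. Nearly every series will reach 1.0 s without a wave, leaving thresholds unmeasurable and the real 12-month difference hidden. The concentration should be checked, since 5 mM may be a slip for 0.5 M. A pilot with about 0.5–1 M KCl and calibrated ejection volumes should establish reliable wild-type waves at short pulses. Only then should older TASTPM mice show longer thresholds and possibly more failures.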